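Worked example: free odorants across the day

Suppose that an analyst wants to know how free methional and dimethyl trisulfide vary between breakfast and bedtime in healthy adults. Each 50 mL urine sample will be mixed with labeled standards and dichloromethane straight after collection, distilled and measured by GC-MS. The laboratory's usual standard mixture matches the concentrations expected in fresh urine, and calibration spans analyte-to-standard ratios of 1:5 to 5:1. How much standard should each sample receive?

Each sample should receive the usual amount. Larger spikes become relevant when urine is incubated overnight with Helix pomatia glucuronidase/sulfatase, which typically lifts these two odorants some ten- to fifteenfold. These samples go directly from collection to extraction, so that factor has no place in the calculation.

For each compound, multiply the expected fresh concentration by 50 mL and add that quantity of labeled standard. This aims at a ratio of 1:1, in the middle of the calibration. Extract as planned and report the results as free concentrations at each time of day.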